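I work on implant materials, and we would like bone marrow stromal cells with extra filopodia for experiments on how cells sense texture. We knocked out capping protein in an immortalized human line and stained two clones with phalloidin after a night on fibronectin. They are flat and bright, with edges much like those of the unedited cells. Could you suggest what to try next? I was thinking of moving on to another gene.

The edge you see in such images results from actin pushing outward while the cell anchors and spreads. On fibronectin, fibroblasts without capping protein can become packed with stress fibers and adhesions and gain no filopodia, possibly because their membrane is too taut. On less adhesive surfaces they can sprout many. Your stromal cells may do likewise, though that needs checking, as some cell types escape this masking.

Keep the gene for now and change the surface. Plate both clones and unedited cells thinly on uncoated glass, poly-L-lysine and fibronectin, in identical serum. Fix gently as soon as all have attached and control spreading is steady, because secreted matrix gradually makes glass more adhesive.

Count and measure filopodia in projected phalloidin stacks, take edited minus unedited values for each surface, and compare the three differences. Add vinculin staining to reveal enlarged adhesions, and use live imaging to exclude strands left by a retreating edge.

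If the excess appears only under weak adhesion, the edit does what you wanted, but you will need to confirm it on each implant material.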